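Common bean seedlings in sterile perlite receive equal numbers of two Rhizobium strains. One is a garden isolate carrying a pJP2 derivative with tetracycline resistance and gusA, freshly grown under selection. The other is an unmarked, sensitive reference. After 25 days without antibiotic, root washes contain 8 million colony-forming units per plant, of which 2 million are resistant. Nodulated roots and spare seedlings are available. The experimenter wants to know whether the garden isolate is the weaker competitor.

**1. Why does the fall from 50% to 25% leave the question open?**

Tetracycline reveals only cells that kept the plasmid. RK2 par genes fail to hold it in some wild Rhizobium isolates, perhaps one in four, although that proportion rests on little evidence. If a fraction r retains it, an equal competitor has an apparent index of r when both strains have their own markers. Here, subtraction also credits plasmid-free cells to the reference, giving r/(2−r). The apparent index of one third could therefore reflect true weakness, half retention, or some of both. Normal growth and consistent replicates cannot decide, and competition against the parent confounds loss with fitness cost.

**2. What should be measured next?**

Grow the marked isolate alone for about 20 generations without antibiotic, spread it on nonselective agar, and transfer at least 100 colonies to tetracycline. Also inoculate it alone onto beans and measure retention the same way on day 25. Rely on the plant value, since culture may behave differently. If it is near 100%, the original counts stand. If not, use strain-specific PCR or genomic fingerprinting on sensitive colonies from the mixture, and add the garden isolate's portion to its resistant count. Sensitivity alone cannot identify them.

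**3. How is the result calculated and checked?**

Use the typed counts if possible. Otherwise, approximate the isolate's count as resistant colonies divided by the plant r, before subtraction. Then calculate [p/(1−p)]/[p₀/(1−p₀)] from its corrected final share p and initial share p₀. If r were 0.8, the count would be 2.5 million against 5.5 million. With p₀ at 0.5, the index would be about 0.45, so loss would explain only part of the decline.

Compare this with nodule occupancy. High occupancy despite low root counts suggests loss, though nodulation and colonisation can truly differ. Blank or partly stained nodules on the single-strain plants are another warning. On mixed plants, blank nodules need typing because the reference has no stain marker. If loss is severe, repeat with a chromosomal marker validated against the parent.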